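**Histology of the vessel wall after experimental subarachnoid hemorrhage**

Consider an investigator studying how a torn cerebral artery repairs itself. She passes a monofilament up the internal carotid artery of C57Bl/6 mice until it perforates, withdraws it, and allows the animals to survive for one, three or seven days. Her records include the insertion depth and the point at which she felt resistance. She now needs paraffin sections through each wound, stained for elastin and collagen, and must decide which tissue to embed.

The block should contain the whole intracranial internal carotid artery, beginning at the carotid canal. Although illustrations conventionally show perforation at the terminal bifurcation, the usual site in C57Bl/6 mice appears to be the proximal intracranial segment. Sampling the bifurcation alone may forfeit well over half of the wounds.

Geometry offers a plausible, though unproven, explanation. The turn demanded of a filament equals 180° minus the vessel's angiographic angle. Just inside the skull this turn is around 55° in C57Bl/6 mice, and a stiff filament is likely to penetrate the wall instead. The artery is straighter in CD1 mice, whose punctures seem more widely distributed, although filament size may also contribute. Surgical records cannot settle the location, because resistance may arise at the bend or never occur.

The work therefore begins with mapping in freshly euthanized animals, matched to the experiment in strain and filament. The filament is advanced some 2 mm beyond resistance and left to identify an otherwise inconspicuous hole. The skull is opened laterally from the foramen magnum, the calvarium is removed, and light pressure on the cerebellum frees the brain from the base. The filament is traced from the canal, its exit is recorded, and it is cut before the brain is taken out.

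In experimental animals, the decisive step is the proximal transection, made under direct vision and flush with the canal's internal opening. Distally, the specimen includes the bifurcation, a middle cerebral stump and the proximal anterior cerebral artery, which covers the less frequent sites.

Sectioning proceeds from the proximal end until a breach is demonstrated between two intact stretches of vessel. An absent or marginal breach calls for examination of the stump in the skull base. Repeated failures may justify decalcifying bone and artery as one piece.

These boundaries derive from limited observations and await histological validation. Each new strain, species or device needs its own mapping.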